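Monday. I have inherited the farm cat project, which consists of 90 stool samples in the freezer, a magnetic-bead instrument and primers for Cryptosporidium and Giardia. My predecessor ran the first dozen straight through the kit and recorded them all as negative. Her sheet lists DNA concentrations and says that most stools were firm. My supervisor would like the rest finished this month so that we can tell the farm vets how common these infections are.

I can't trust those negatives yet. Direct extracts of cat stool can almost all inhibit PCR, and firmness is no reassurance. My instinct is to avoid washing away DNA, but chloroform:methanol takes out lipids while DNA should mostly remain in the solids.

In the hood, with resistant tubes, I'll give 100 mg of homogenized stool 1 mL of 2:1 chloroform:methanol, mix hard for 30 seconds, vortex for 10 and spin for 5 minutes at 2,000 rpm. Both liquid layers go into halogenated waste. I'll keep every solid, interface included, dry at 40°C for 10 minutes or until the solvent is gone, and start the kit.

Freezing ruptures trophozoites, and the wash is unproven afterward, so I need washed and unwashed pairs that include frozen known positives. I'll spike equal amounts of unrelated DNA into the reactions and subtract the same run's mean water Ct. I hope to recover about three cycles. If the delay shrinks and the positives come up no later, I'll wash all 90. Anything still over three cycles late gets diluted or repurified.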